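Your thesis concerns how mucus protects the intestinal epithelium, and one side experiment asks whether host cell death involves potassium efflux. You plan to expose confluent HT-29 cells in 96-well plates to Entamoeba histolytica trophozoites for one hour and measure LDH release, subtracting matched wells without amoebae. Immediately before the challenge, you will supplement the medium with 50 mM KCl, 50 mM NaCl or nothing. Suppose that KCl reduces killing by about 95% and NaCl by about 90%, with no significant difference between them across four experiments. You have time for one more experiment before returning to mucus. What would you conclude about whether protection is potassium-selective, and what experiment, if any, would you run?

LDH release reports how many cells ruptured within the hour, and both salts have pushed it nearly to background. Selectivity concerns whether potassium protects more potently than sodium. With NaCl already preventing 90% of killing, potassium has only ten percentage points in which to show an advantage. Salts with severalfold different potencies could look alike at this dose, and four experiments are unlikely to distinguish 5% from 10% residual killing after subtraction.

The sodium result does show that substantial protection needs no added potassium. Either salt adds roughly 100 mOsm and raises chloride and ionic strength, which could impair amoebic movement or attachment, or change host cell volume. That shared effect might explain everything, but it could also conceal a potassium effect that is complete at a lower concentration. A mannitol control would help explain the shared protection while leaving selectivity unanswered.

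The assay itself worries me less. Matched wells without amoebae account for salt-induced leakage, and these salt concentrations are unlikely to suppress LDH activity by 90%. Adding the salts immediately before challenge is also reasonable, because the potassium gradient changes at once.

Lower doses would separate the explanations. With about 5 mM potassium in ordinary medium, adding 10 mM triples it while raising osmolality by only about 7%. Purely shared protection predicts overlapping curves, whereas selective protection predicts that KCl works at lower concentrations. Even that would not prove host efflux, since the amoebae encounter the potassium too.

Selectivity remains unresolved, and I am confident this dose is too near maximal protection to exclude it. Run one matched titration of KCl and NaCl at 0, 3, 6, 12, 25 and 50 mM added salt, with replicate wells and your usual subtraction at each dose. Call protection potassium-selective only if KCl reaches half-maximal protection at a clearly lower concentration, then return to mucus.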